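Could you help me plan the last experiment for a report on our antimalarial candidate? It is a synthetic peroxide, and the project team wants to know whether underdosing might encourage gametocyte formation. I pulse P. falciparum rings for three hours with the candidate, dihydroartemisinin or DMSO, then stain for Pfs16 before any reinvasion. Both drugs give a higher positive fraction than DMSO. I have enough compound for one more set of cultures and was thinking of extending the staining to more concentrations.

Spend the compound on finding out whether extra gametocytes actually develop. Dihydroartemisinin can raise same-cycle Pfs16 staining in treated rings without a detectable rise in gametocytes, so matching that comparator proves little. The observation rests on sparse data, and whether it extends to your peroxide is unknown.

1. Pick doses that most parasites survive, checked in unblocked cultures.
2. Pulse on day 0, wash, and maintain all three arms in N-acetylglucosamine.
3. Record each arm's parasitaemia on day 1, ahead of schizont rupture.
4. Hold an aliquot of each with ML10 for Pfs16 staining at about 48 hours after invasion.
5. On day 4, count unmistakable gametocytes per red cell by Giemsa, leaving out doubtful round forms. Smear again later in case treatment slowed them.
6. Report gametocytaemia and percentage conversion, which is 100 × day-4 gametocytaemia / day-1 parasitaemia.

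Then set the drug-to-DMSO ratios from staining and morphology side by side. If only staining rises, tell the team that induction has not been demonstrated. An early gexp02 reporter would help establish whether parasites converted and then died.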